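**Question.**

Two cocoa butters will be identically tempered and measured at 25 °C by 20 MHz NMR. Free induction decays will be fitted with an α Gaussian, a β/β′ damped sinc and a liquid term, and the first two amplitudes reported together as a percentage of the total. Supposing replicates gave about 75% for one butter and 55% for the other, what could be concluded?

**Model answer.** Thermal history is the obvious worry, but both butters are tempered alike.

The fit imposes shapes on overlapping components, which lets one absorb another's misfit. In cocoa butter this can produce substantial false α, probably because one sinc describes β/β′ poorly. To mislead us, however, signal must move between categories that are reported separately.

Here the two crystal amplitudes are added, so any trade between them cancels. The remaining distinction is the ordinary basis of solid fat measurement: crystal signal vanishes within tens of microseconds, whereas liquid signal lasts for milliseconds or longer. Use the simple fit as planned, and conclude that the first butter contains more solid fat at 25 °C.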